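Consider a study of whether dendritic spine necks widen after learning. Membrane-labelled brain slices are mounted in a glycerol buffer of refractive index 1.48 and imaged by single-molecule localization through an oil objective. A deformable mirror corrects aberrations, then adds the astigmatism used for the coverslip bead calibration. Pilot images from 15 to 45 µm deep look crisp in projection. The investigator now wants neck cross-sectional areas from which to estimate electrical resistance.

Before measuring any necks, acquire the images with astigmatism that increases with depth, chosen by simulation to keep the calibration curve constant. Even at index 1.48, higher-order spherical aberration survives correction and makes deep spots rounder. The coverslip calibration then compresses z, understating area and inflating resistance. Recalibration cannot restore precision, because axial error is roughly the uncertainty in the width difference, wx − wy, divided by its slope against z.

Record that curve near the coverslip. For each depth d, simulate the point spread function with the path error W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)]. Here ns and ni are the sample and immersion indices, NA is numerical aperture and ρ is normalized pupil radius, with NAρ below ns. Refocus and subtract only the modes the mirror corrects. Fit spots at trial astigmatism amplitudes, choose the best match to the reference, and apply it after correction.

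Confirm that stage steps, scaled for focal shift, give matching z shifts. Absolute diameter accuracy remains unestablished, so check it independently before trusting the resistances.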